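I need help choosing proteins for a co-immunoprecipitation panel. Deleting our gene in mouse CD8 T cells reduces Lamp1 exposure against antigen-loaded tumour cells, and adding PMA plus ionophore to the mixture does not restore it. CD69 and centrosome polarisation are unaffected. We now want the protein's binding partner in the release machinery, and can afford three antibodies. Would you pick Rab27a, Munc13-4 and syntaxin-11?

Hold the order, because the partner could equally be an integrin regulator. Drug-treated cells still need integrin-mediated contact to degranulate fully, and normal CD69 and polarisation do not establish that contact works.

Measure Lamp1 with drugs plus targets, subtract the drugs-only value, and count conjugates by flow. If that increment and pairing fall selectively, test ICAM-1 binding and pulling, and consider partners such as talin. If contact functions are intact, buy your panel. Reports on this dependence are mixed, so check it by blocking LFA-1 in drug-treated control cocultures.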